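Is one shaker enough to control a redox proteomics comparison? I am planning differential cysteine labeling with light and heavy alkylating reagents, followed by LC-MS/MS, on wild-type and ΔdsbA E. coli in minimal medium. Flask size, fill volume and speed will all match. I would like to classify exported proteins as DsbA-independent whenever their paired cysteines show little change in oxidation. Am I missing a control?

You need an oxygen-limited pair. Your spectrometer reports the oxidation of accumulated protein, and some real substrates, including OmpA, accumulate substantially oxidized in aerated cells with no DsbA. With oxygen restricted during growth, those proteins are far less oxidized in the mutant than in the wild type. Matched flasks will reveal other substrates, but your rule could misclassify these.

Keep the flasks, and also grow each strain in 15 mL screw-cap tubes filled completely. Harvest all four cultures directly into ice-cold trichloroacetic acid at 10% (w/v) final. You can then lyse and label in air, using one protocol throughout.

For each peptide, calculate oxidized/(oxidized + reduced), then take wild type minus mutant within each condition. Masked substrates show a bigger gap in the tubes.

How much you gain could vary with strain and growth phase, so try an OmpA alkylation gel shift on duplicates of all four cultures before booking the instrument. If the gap widens with the wild type still oxidized, submit both pairs for mass spectrometry.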